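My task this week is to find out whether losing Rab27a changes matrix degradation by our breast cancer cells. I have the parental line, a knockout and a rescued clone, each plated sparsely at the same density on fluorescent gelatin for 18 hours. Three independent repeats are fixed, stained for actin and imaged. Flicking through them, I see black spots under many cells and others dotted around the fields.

Those scattered spots need their own count. Rab27a is involved in vesicle release, and vesicle-borne protease could change distant digestion much more than local digestion. Scoring only under cells would miss that, while a single total would dilute it.

I will make filled actin masks and, working blind, label every spot as inside or outside. My readouts will be the percentage of cells with underlying spots, inside spots per degrading cell, and outside spots divided by the area left after subtracting the masks. I also need a coverslip incubated without cells to show how many spots are coating defects.

Could outside spots just mark where cells used to be? Fixed images cannot tell me, so I will film all three lines every 10 minutes for 16 hours. It must be on this gelatin, because relative speeds can depend on the coating. If the spottier line is no faster, travel is unlikely to be the reason, though more active cells might still leave more footprints.

Before writing "secretion", I will look for protease in conditioned medium and pelleted vesicles, then deplete it and recount.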